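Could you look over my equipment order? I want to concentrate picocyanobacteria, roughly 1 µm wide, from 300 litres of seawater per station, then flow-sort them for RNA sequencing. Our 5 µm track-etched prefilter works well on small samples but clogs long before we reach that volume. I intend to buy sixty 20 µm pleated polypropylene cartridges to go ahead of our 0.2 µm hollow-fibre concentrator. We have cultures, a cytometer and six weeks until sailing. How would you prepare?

Hold that order and buy a few 35 µm pleated polypropylene cartridges first. A rating says which large particles are stopped, without promising that small ones pass. Fibres trap cells inside the material, pleated or otherwise, and at 20 µm you could lose a third or more. At 35 µm, recovery can match your membrane's.

The evidence covers few products and one strain, so let your own counts decide.

1. Pump culture diluted in seawater medium through the complete rig at working flow, replicating both cartridge and membrane runs.
2. Count by cytometry and calculate recovery as (recovered concentration × recovered volume) / (input concentration × input volume).
3. Divide cartridge recovery by membrane recovery to allow for concentrator losses. Accept a ratio near one, and go coarser if it is clearly lower.
4. Confirm with 300 litres of natural seawater before ordering.

Sorting will remove the extra plankton admitted. Put a bubble trap before the concentrator and flash-freeze within about 20 minutes of starting. Include an unprocessed control, because handling shifts some transcripts.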